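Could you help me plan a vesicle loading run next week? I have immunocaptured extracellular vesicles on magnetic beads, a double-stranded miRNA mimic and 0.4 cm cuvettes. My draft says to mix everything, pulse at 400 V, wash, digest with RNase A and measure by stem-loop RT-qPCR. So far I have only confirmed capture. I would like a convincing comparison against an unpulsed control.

Change the order of addition first. Otherwise, bead-bound mimic will outlast washing and digestion and can swamp the difference you want.

1. Incubate the vesicle-bearing beads with poly(A) carrier RNA at 25 µg/mL for 5 minutes, then introduce the mimic.
2. Run 0, 400 and 1,200 V, using short pulses after an arcing check with buffer. The last gives 3 kV/cm, which should outperform your planned 1 kV/cm.
3. Include one unblocked, unpulsed tube to see whether blocking cuts background, since this recipe has had little testing across systems.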